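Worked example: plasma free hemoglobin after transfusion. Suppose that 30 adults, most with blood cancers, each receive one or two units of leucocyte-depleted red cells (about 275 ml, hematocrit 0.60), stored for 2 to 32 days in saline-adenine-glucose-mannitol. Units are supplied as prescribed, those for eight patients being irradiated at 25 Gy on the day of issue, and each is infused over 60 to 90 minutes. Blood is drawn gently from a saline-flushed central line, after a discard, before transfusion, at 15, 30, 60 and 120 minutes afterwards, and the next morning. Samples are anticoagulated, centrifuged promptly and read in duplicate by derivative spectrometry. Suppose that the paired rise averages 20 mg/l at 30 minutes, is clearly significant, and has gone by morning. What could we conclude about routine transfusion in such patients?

Derivative spectrometry responds to hemoglobin's sharp absorption bands and largely rejects background from bilirubin and turbidity. It counts haptoglobin-bound hemoglobin too, and cannot tell where lysis occurred. If transfusion added none, paired readings should stay flat. Sampling hemolysis would have to affect the early post-transfusion draws selectively, which is unlikely with consistent, gentle collection from a flushed line.

Irradiation can damage membranes, but eight patients would need rises averaging 75 mg/l to produce the whole effect. The extra hemolysis develops mainly over subsequent days of storage, so same-day irradiation should contribute little.

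The rise need not represent lysis within the patient. A unit holds roughly 55 g of hemoglobin, and ordinary storage hemolysis of roughly 0.1 to 0.3% releases 55 to 165 mg. Distributed through three liters of plasma, that gives about 20 to 55 mg/l before clearance, enough to explain the observation.

Routine transfusion in such patients therefore produces a small, transient rise in plasma cell-free hemoglobin, about 20 mg/l, which clears overnight. It is compatible with hemoglobin already in the bag and lies well within normal haptoglobin capacity. It does not by itself demonstrate intravascular hemolysis or clinical harm.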